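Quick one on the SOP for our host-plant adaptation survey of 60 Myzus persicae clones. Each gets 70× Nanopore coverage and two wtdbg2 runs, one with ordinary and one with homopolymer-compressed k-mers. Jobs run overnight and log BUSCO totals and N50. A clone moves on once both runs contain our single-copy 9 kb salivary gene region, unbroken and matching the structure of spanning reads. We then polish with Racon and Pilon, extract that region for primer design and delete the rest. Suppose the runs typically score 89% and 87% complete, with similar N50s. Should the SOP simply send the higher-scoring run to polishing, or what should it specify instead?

BUSCO totals describe recovery of conserved genes across the genome, while the deliverable is one 9 kb region. A two-point lead says almost nothing about that region. In unpolished Nanopore assemblies, it may partly reflect small indels that disrupt gene prediction and that polishing would remove anyway.

The totals could also conceal different sets of missing genes, so the 87% assembly may hold sequence absent from the 89% one. That would justify comparing gene lists or merging assemblies if the genomes were being kept. Here everything else is deleted, and both runs must already contain the target, so the extra work would buy nothing.

The serious local failures would be a break, a misjoin or collapsed paralogues. Requiring an unbroken region that agrees with spanning reads addresses the first two, and the locus is single-copy. Homopolymer compression affects how reads are matched during assembly and does not leave a compressed final sequence. Residual base errors matter for primers, but either draft receives the same Racon and Pilon treatment. Likewise, either may merge a clone's two alleles into one consensus, so heterozygosity gives no reason to prefer one setting.

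Different clones may end up using different settings, but with structure checked and polishing shared, this is unlikely to create a false host-plant pattern. The scores are already logged, making the rule a free and reproducible way to choose between two acceptable drafts.

Yes, send the run with the higher BUSCO completeness to polishing once both pass the existing region check. I am confident this is adequate for your purpose, and the SOP needs no additional selection step.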